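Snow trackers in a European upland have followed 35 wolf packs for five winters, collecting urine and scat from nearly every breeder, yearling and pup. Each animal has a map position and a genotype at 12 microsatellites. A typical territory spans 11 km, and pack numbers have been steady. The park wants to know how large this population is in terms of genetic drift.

Remove one of each pair of first-degree relatives only within about 11 km, and expect a sibship Ne somewhere near 35. Both figures follow from how packs produce the data.

Each pack contributes parents and resident young to the sample, although many of those young will never breed. Since estimated Ne varies inversely with sibling frequency, these clusters pull it down. They extend across one territory, which sets the thinning distance.

Relatives farther apart are more often settled breeders. The inverse relationship predicts that removing them would raise Ne further, but COLONY must reconstruct sibships from few markers and a dwindling sample. At two territory widths, its estimate can actually be a third to a half lower. Support for this is slim and the cause unproven, so compare runs at 6, 11, 15 and 25 km.

Drift depends on recruitment. If N territorial adults leave territory-founding offspring with mean k and variance V over completed lives, then Ne = (kN − 1)/(k − 1 + V/k). In European wolves this comes to roughly one per pack. Prefer the distance that agrees with it.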